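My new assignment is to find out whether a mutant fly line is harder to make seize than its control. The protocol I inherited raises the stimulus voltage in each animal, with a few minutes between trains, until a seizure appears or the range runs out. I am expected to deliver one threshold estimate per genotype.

Any fly reaching my top voltage will already have received several weak trains. Those can apparently protect it despite the rests, perhaps more in one genotype, so I cannot equate silence with a high threshold. The evidence is slim, but I can check directly.

I'll randomly assign half of each genotype to begin comfortably above the typical responder's voltage, with the ceiling unchanged, and compare fractions seizing under both schedules. Agreement would justify estimating thresholds. If the mutant's resistance disappears with the higher start, I'll suspect stimulation history.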